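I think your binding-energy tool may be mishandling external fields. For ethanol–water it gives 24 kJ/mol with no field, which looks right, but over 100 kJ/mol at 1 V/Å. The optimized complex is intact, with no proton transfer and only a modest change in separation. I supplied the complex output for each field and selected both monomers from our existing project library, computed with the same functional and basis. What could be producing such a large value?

The likeliest cause is that the library monomers were calculated at zero field. Matching the functional and basis isn't enough, because subtracting field-free monomers from a complex in a field counts the molecules' own stabilization by that field as binding.

The size fits. At 1 V/Å, an aligned dipole gains about 20 kJ/mol per debye, so a complex of around 3 D gains 60 kJ/mol, and polarization adds roughly another 20. Together with your original 24, that takes you to about 100 with little change in the hydrogen bond. To confirm it, open the two monomer outputs and look for an applied field, or see whether the same monomer energies are used at every point.

The fix is to reoptimize ethanol and water at each field, with their dipoles aligned, and supply those outputs instead. Your complex calculations can stay. Use the same method and field vector (1 V/Å is 0.01945 atomic units), and disable symmetry and automatic reorientation. Report this binding energy as the strength, noting that it includes the monomers' freedom to relax and align separately, so it may rise much less, or even fall. A donor OH red shift can support a rise, but trust the energy if they disagree. The separation is a poor guide, since it can plateau while binding grows.

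If you also want the interaction energy, extract each monomer from the optimized complex without rotating it, and run a single point. Check that the field direction relative to each fragment matches that in the complex. Including the partner as ghost atoms also corrects for basis set superposition error. Treat zero field the same way, expecting a small shift from 24 kJ/mol.

If the library entries do have matching fields, subtract the total energies by hand. A different result from the tool's would point to a parsing problem, such as reading an energy that omits a field contribution, and those three outputs would make a useful bug report. If the hand result is also large, check the monomer orientations and that all three energies include the nuclear interaction with the field consistently.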